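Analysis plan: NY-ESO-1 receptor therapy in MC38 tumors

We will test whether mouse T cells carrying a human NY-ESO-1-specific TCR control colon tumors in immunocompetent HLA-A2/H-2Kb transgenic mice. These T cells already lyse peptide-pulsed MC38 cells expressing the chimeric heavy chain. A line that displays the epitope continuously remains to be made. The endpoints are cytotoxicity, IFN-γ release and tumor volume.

Targets will express a single-chain trimer linking the epitope, human β2m and the chimeric heavy chain, with Y84 retained and H74L introduced. We will avoid mouse β2m with Y84A or a disulfide trap, since either combination can abolish recognition and make an effective receptor appear inactive.

Implantation will require surface human β2m staining, plus killing and IFN-γ above an irrelevant-epitope control. A response confined to pulsed targets will be scored as construct failure. Because evidence is limited and the decisive feature is unidentified, troubleshooting will vary β2m species and groove substitutions independently.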